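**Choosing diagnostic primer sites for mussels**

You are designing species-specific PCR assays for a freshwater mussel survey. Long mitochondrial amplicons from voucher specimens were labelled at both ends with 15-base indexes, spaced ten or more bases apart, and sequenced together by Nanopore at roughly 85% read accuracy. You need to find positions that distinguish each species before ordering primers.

A rushed analysis can place primers on differences that do not exist. If indexes are matched at four edits to maximise coverage, noisy reads cross between vouchers despite the spacing. Consensus calling does not reliably remove their influence, and errors can become about ten times as common.

**Fix:** Reassign the reads, requiring each of the two indexes to match within two edits. Keep primer tolerance separate. After length and quality filtering, require 30 reads per voucher, preferably at least 100. Allow three edits only for vouchers under 30, and make up any remaining shortage by resequencing. Screen for mixed taxa, then build and polish. Other pooled species suggest crossover, whereas co-amplified gut contents will survive strict matching.

**Check before ordering:** Reject sites that appear in well-covered vouchers only under loose matching. Because evidence for the cutoffs is limited, confirm that your setting lies below any jump in reads assigned to unused index pairs. Score repeated subsamples at several depths against independent sequences, and add sequencing if accuracy is still improving.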